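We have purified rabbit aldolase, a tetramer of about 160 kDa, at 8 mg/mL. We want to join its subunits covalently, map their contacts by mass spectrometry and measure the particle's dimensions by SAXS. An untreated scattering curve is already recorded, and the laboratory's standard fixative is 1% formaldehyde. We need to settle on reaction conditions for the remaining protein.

Begin with what produces the signal. Each particle's forward scattering grows as its mass squared. Joining n tetramers leaves n times fewer particles, each scattering n² times as strongly, so forward intensity rises n-fold. Links within a tetramer barely change it. A suitable reaction must therefore join subunits on a denaturing gel while leaving the scattering curve in place.

The 1% formaldehyde used on cells can fail this requirement within 10 minutes by aggregating free protein. Mass spectrometry may miss the failure, since many local contacts survive inside aggregates. At 0.1%, shape largely holds for about 20 minutes, whereas 1-10 mM BS³ typically allows up to an hour.

Hence choose BS³, freshly prepared in amine-free buffer at pH 7.4. The tetramer concentration is 8/160 = 0.05 mM, so 1 mM supplies a 20-fold excess. Sample several times around 30 minutes, quenching with 50 mM Tris, pH 8. Because experience covers few proteins, take the earliest adequately linked sample and verify that its background-subtracted curve matches the untreated one, particularly below q = 0.5 nm⁻¹.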